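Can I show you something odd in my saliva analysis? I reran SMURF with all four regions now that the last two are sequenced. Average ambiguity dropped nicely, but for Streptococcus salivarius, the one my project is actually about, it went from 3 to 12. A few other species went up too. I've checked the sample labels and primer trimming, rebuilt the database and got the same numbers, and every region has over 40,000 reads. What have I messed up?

Probably nothing. Adding regions lowers ambiguity, the effective number of candidate references, on average, but some species can get worse. SMURF fits read counts assuming each reference contributes equally to every region it amplifies. If PCR favours S. salivarius in one region, the fit can explain the surplus by adding references predicted to amplify only there. Sequencing errors can recruit near matches too.

Run each region alone with the same settings and compare ambiguity with your joint runs, including every S. salivarius group. Check whether its share of reads differs between regions and whether the added references amplify only where it's high. Alternatively, the original three may fit the new regions poorly, or those regions may have revealed several strains or 16S variants.

List the reference IDs behind the 3 and the 12, with their groups and species names. If all are S. salivarius, your species call is as good as before and you can carry on. If they include S. vestibularis or S. thermophilus, align them with your reads to see whether any region separates them. If the original three now share a single group with nine others, check that both runs used the same read length and primer mismatch settings, and that all four regions were used.

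Keep the four-region analysis for the community. For S. salivarius, use the least ambiguous run provisionally and report every run's value. A shorter list isn't necessarily right, so check it against the other regions' reads. Where 16S can't separate those species, report the S. salivarius group, and confirm with species-specific qPCR or shotgun sequencing on a subset.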